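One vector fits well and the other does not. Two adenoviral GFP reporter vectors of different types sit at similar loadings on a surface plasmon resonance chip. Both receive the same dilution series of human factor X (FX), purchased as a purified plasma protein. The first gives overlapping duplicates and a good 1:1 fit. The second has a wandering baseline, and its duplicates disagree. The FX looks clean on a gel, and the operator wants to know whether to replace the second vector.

Possible cause: The FX may contain active factor Xa, which interferes with some adenovirus types while leaving others unaffected. The well-behaved vector therefore does not clear the stock. Gels can miss trace protease, and size exclusion separates it poorly from FX.

Remedy: Treat the FX for both vectors before replacing either.

1. Incubate thawed FX with 125 µM GGACK, an irreversible Xa inhibitor, on ice for 30 minutes.
2. Dialyze out free inhibitor at 4°C in 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Dialyze the vectors separately to match.
3. Remeasure FX at 280 nm, and verify inactivation with a chromogenic Xa substrate.
4. Repeat the series on a new chip, since any proteolytic damage would be permanent.

Confirmation: This diagnosis comes from bench experience without comparative data, and capsid cleavage has not been demonstrated. Test it by running mock-treated and inhibited FX over separate fresh surfaces of each vector. If the trouble survives inhibition, investigate aggregation and mass transport.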